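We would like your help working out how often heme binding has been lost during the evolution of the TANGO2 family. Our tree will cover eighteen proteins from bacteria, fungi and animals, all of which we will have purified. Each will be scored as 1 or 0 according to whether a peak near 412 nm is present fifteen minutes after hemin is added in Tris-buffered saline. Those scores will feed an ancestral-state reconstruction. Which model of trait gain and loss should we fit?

Secure the zeros before choosing a model. One family member, Shewanella oneidensis HtpA, binds heme but would score 0 in your assay. Its peak takes more than four hours to emerge without reductant, and comes sooner and stronger with 5 mM dithiothreitol (DTT). How widely that behavior is shared remains unsettled, but each protein like it could add a false loss to your tree.

Accept clear, stable early peaks that hemin alone does not reproduce. Retest every other protein at 10 µM with 10 µM fresh hemin, with and without 5 mM DTT, at 20 °C in darkness. Scan at the start, at 30 minutes and hourly for six hours. After buffer correction, subtract equally aged hemin-only and protein-only spectra.

Score late or DTT-dependent peaks as 1 once they plateau and an identically treated nonbinder stays flat. For the remaining blanks, check folding and try oxygen-free sodium dithionite with matched controls. Code misfolded proteins as missing, and let 0 mean undetected under these conditions. Then compare equal-rate and unequal-rate models on the revised scores.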